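Whatever lies behind a barrier can seem unresponsive simply because your reagent hasn't reached it.

Take RNA prepared from sputum. A column meant to remove DNA leaves bacterial DNA behind, probably because tough bacteria survive a buffer designed to burst human cells. Break them with small ceramic beads first, and the same column works.

Or take a transporter protein, chemically modified on the side facing into the cell. Its binding seems only partly inhibited, even with abundant reagent. Open the membrane with enough detergent, and inhibition becomes complete. In both cases, an apparent limit of the chemistry points to a problem of access.

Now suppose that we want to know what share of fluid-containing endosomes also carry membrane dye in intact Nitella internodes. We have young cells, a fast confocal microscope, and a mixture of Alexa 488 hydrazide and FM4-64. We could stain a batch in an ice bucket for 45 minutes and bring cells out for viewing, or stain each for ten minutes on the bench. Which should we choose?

Notice that two different molecules must cross a covering, and we shall be scoring the absence of one. Coverings seldom pass everything equally fast. The algal wall stands where the bacterial wall and cell membrane stood, and our dyes are the reagents. Vesicles formed while only one dye is plentiful will look single-labelled, and we might announce sorting where there is none.

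We can't smash these cells, so we pause their uptake instead. Choose the ice. In the related alga Chara, a short warm pulse leaves roughly two fifths of fluid-labelled endosomes without membrane dye, probably because of the wall, and cold loading removes most of that mismatch. Chill for ten minutes, give 2 mM Alexa and 10 µM FM4-64 together for 45 minutes on ice, wash cold, and chase for about 40 minutes at room temperature. For Nitella this remains a suspicion, so confirm recovery from cold, include warm-loaded cells at the same chase time, and lengthen cold loading until overlap stops rising.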